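When people classify masked flashes more accurately by one rule than another, it is tempting to infer that the brain handles that rule more readily. But masks hide items unequally. A rule that groups the barely visible items together gains an advantage, probably because a blank impression suggests the answer.

Likewise, certain optical indices rate a wheat leaf wetter from below than from above, probably because its faces differ in build or composition. Both measures appear to absorb a property they were never designed to report.

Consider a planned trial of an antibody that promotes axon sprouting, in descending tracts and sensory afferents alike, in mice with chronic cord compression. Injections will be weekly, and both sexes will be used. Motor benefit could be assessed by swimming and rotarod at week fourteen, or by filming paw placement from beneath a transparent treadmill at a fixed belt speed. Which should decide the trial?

One treatment has two routes to the same score, so an effect through the unwanted route can cancel or reverse the one sought. Afferent sprouting may increase pain, which would enter paw placement as visibility enters accuracy. An effective antibody could then appear harmful.

On walkways, compressed mice with better capacity but greater sensitivity can show shorter strides and a wider stance, probably from guarding. A treadmill still loads the paws, so the same reversal should be suspected there. Let swimming, which unloads them, and rotarod decide, each relative to matched shams, with no rotarod exposure before the endpoint in case it is therapeutic. Accompany any treadmill recordings with fortnightly von Frey and tail flick tests from baseline. If treated mice walk worse but perform better, repeat the filming under a non-sedating analgesic, which should narrow the gait difference if pain is responsible.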